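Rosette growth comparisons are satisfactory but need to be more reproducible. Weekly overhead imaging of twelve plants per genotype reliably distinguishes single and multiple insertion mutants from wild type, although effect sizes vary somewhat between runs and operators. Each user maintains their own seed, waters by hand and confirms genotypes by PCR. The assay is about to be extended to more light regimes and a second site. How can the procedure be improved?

I would start with a common seed supply. Separately maintained stocks differ in age and parental growth conditions, both of which affect early growth and could explain your operator differences. Grow all genotypes, including wild type, side by side, confirm every insertion in the parents, record which plant founded each stock, and distribute aliquots from that harvest to both sites. Store them cool and dry, with a reserve for future bulking.

Next, standardise watering. Fill pots with equal weights of the same compost and water to a target weight, around 70 percent of water holding capacity. Bottom watering for a fixed time is a quicker alternative, but weighing copes better with light regimes that dry pots at different rates. Assuming this is Arabidopsis, stratify for three days at 4°C, sow extra, and thin to the seedling nearest the pot centre to avoid selecting for size.

Keep twelve plants per genotype, randomised in blocks with wild type in every tray, and aim for three independent runs per regime. Measure light intensity, spectrum and temperature at rosette height, since identical chamber settings rarely give identical conditions. Swap regimes between chambers across runs where possible.

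Image two or three times weekly at the same time after dawn, with a fixed camera height, a scale marker and one analysis script. Relative growth rate before leaves overlap is less sensitive to germination timing than final size. Analyse log area, accounting for run, tray and repeated measurements, and test the genotype by light interaction.

Before expanding, run wild type and two mutants at both sites under your present regime, using one written protocol. Including the old seed stocks at your own site will show how much variation came from seed. If the sites still disagree, exchange images first to separate measurement differences from growth differences.

Lines sharing a T-DNA insertion can differ by a large adjacent rearrangement that genotyping PCR and routine growth conditions both miss, though how often is unknown. If a new regime splits a homozygous stock into distinct classes or ranks related mutants unexpectedly, try an independent allele and check each line's flanking structure and read depth with long reads. A clean sequence from one line does not validate its relatives.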